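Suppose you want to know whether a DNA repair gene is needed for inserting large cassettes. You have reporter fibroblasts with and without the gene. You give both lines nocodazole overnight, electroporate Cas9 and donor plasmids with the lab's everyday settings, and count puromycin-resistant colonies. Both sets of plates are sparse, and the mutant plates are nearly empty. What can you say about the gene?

A quick verdict that the gene is required could mistake cell death for failed repair. After a night in nocodazole, everyday pulses can wipe out most fibroblasts, and your two lines need not suffer equally.

So rescue the cells first. Limit arrest to 15 hours, and if you normally use 300 V, begin near 250 V. Pulse each line at three-quarters, 85% and all of its normal voltage. Tomorrow, divide each live count by that of its equally plated, drugged but unpulsed partner. Take the setting with the most viable transfectants.

Or drop the overnight step, which barely helps insertion. Put 70 µg/ml nocodazole into the cuvette with untreated cells, pulse normally, plate without drug, and feed 15–18 hours later. You might see around four times the apparent knock-in. That comes from just one reporter setup, and not every lab finds a benefit, so check both lines against DMSO alone.

Then, around day ten, compare junction-sequenced insertions per surviving transfected cell. Resistant colonies alone cannot tell you what the gene does.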